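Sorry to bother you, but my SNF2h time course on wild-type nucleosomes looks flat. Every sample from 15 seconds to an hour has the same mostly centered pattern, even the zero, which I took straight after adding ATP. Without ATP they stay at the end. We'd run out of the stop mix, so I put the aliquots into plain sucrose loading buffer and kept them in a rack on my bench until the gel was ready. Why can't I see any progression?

Your aliquots almost certainly kept remodeling on the bench. Sucrose doesn't stop SNF2h, so even the zero reached the endpoint before loading. Your no-ATP control shows that the sliding is real.

1. Make a 2× stop mix of 50 mM EDTA and 0.5 mg/mL plasmid or salmon sperm DNA in loading buffer. EDTA removes the magnesium, and DNA traps the enzyme.

2. Dispense it beforehand, mix in an equal volume of each sample immediately, and keep the tubes on ice.

3. Take the zero before adding ATP. To test the quench, add ATP to an already stopped sample and hold it until loading. It should stay end-positioned.

If a properly stopped 15 second sample is already centered, lower the enzyme concentration or temperature.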